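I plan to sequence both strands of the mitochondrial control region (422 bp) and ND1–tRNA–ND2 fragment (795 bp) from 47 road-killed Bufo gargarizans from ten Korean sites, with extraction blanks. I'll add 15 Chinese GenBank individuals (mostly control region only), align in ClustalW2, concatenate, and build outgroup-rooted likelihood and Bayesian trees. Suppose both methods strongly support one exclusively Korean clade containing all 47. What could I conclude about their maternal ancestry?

Toad mitochondrial DNA passes from mother to offspring as one molecule, essentially without recombination. The control region and ND1–tRNA–ND2 therefore share one genealogy, although they change at different rates. Could joining them hide conflicting signals? That would take something unusual, such as a nuclear copy amplified by mistake or repeated substitutions overwhelming the true signal. Nothing here suggests a nuclear copy, and divergence within a species is generally too shallow for saturation to manufacture a strongly supported clade of 47 animals. Concatenation is appropriate. Since most Chinese individuals have only the control region, that fragment supplies most of the Korea–China comparison, while the longer one mainly resolves relationships within Korea.

I could conclude that the 47 Korean toads descend from a common maternal ancestor more recent than any they share with the 15 Chinese individuals. The ten sites thus represent a single mitochondrial lineage, distinct from the Chinese lineages sampled. This is consistent with one founding or surviving maternal stock that later diversified, with no sign of Chinese maternal lines entering the Korean sample.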